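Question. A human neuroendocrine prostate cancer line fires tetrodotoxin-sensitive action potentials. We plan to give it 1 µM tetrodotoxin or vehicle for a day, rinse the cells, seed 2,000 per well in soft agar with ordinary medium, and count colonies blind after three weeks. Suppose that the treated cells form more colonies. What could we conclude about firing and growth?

Model answer. The intervention is brief, and its outcome is read after a long unobserved interval. Living systems keep adjusting during such gaps, so an early effect can disappear or even invert. In pooled stem cell screens, potent differentiation factors act within a day, yet late harvests can miss them because their cells are outgrown.

Here the adjustment could occur within each cell. If silenced cells raise their excitability, rinsing would leave them hyperactive, and we would wrongly conclude that firing restrains growth. In mouse neuroendocrine small-cell lung cancer, washout increases colonies whereas continuous block reduces them, probably for this reason. In the prostate line, that remains a suspicion.

The result therefore leaves the question open, because washout may be a stimulus. Compare vehicle, washout and blocker maintained throughout the assay, including non-excitable cells as controls. Measure the activity marker phospho-CREB before treatment, during block and repeatedly after rinsing. Conclude that firing promotes growth if verified, sustained inhibition reduces colonies and spares the non-excitable cells.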